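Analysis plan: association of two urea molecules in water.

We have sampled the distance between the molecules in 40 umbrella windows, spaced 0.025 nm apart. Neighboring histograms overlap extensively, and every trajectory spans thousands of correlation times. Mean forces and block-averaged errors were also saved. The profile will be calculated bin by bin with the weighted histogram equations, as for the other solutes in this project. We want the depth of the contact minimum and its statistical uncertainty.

Uncertainty will be estimated from sampling variation in the usual way. Sampling variances can be inadequate when they serve as the noise in a Gaussian process whose kernel is being learned. There, the noise must also absorb kernel mismatch, or the length scale may collapse, so separate variances should be inferred for histogram values and mean forces. Our profile comes directly from reweighted counts. It has no kernel to mismatch and no learned length scale, so no additional noise parameters are needed.

We will discard equilibration, solve the weighted histogram equations to convergence, and add 2RT ln r to remove the radial volume contribution. The profile will be zeroed on its outer plateau. Within each window, we will resample blocks much longer than the correlation time and repeat the calculation 500 times. The central 95% of the resulting contact depths will form the reported interval.

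As routine checks, we will halve the bin width, analyze the two halves of each trajectory separately, and compare the profile with the integrated mean forces. The interval will describe sampling uncertainty for this force field.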